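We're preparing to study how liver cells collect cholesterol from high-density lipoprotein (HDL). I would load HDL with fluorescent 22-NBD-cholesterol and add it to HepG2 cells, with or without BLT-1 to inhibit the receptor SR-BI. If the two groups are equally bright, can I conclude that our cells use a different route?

No, that would not be enough. In intestinal Caco-2 cells fed taurocholate micelles, BLT-1 has no effect on NBD uptake, yet it more than halves uptake of the pyrene probe 21-methylpyrenyl-cholesterol. Should that carry over to HepG2 and HDL, your assay would hide real inhibition.

Pilot both probes on HDL at 5 µM, with and without BLT-1. If pyrene alone falls, size the experiment from its effect and variance, and confirm that SR-BI knockdown reduces the effect. If NBD falls, check viability and whether the fall disappears without SR-BI. If both stay flat, look at inhibitor activity, receptor expression and your HDL preparation.

NBD has not behaved alike in every lab. Removing SR-BI can reduce its uptake in mouse macrophages, as can high doses of the absorption drug ezetimibe in Caco-2. Try ezetimibe and receptor knockdown in HepG2 before treating it as a marker of passive entry.

Commit your main HDL batch to whichever tracer shows a drop that depends on the receptor.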